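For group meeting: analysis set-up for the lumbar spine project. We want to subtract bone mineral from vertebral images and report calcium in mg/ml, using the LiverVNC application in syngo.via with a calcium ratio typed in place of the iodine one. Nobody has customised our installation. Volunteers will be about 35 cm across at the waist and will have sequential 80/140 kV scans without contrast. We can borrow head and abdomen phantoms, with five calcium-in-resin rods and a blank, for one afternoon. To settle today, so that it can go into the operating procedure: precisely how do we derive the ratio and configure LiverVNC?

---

The basic idea is sound, since LiverVNC separates a contrast material from a fat and soft tissue baseline along a specified slope. For calcium, that slope comes from regressing rod HU at 80 kV on rod HU at 140 kV. Fitting an intercept with the blank included handles the resin offset. There is no injected iodine to confuse matters, and movement between sequential scans should be modest in the lumbar spine.

Size matters because beam hardening changes the ratio, which suggests using the abdomen phantom. But the software was built for iodine, and as I understand it, its default beam hardening correction adjusts for patient diameter. An untouched installation could therefore take a ratio already measured at abdominal size and adjust it again, using iodine's behaviour. I think that risk is substantial, though I am unsure of this version's exact controls. Its mg/ml readout also assumes iodine, and changing the slope won't make that a calcium concentration.

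For the procedure, I would scan the rods and blank in the abdomen phantom, as close to 35 cm as possible, with the volunteers' exact acquisition and reconstruction settings. I would average central regions over several slices and three repeats, then fit the slope. In a separately saved calcium profile, I would enter it as the relative contrast material ratio, keep the fat and soft tissue points, switch off the iodine beam hardening correction, and raise the upper HU limit enough to include bone. I would convert the resulting contrast image from HU to mg/ml by regression against the known rod concentrations, stating whether those mean calcium or hydroxyapatite.

Before returning the phantoms, I would process those scans with the saved profile and confirm that every rod's subtracted value is close to the blank's, with no trend against concentration. If the correction cannot be disabled, I would tune the entered ratio until that trend disappears.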